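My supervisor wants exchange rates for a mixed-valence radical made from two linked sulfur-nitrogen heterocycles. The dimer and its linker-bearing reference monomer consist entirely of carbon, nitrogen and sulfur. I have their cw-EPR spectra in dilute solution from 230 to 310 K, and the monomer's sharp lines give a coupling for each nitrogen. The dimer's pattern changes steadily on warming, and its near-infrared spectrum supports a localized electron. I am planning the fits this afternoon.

Could the monomer's width include anything that hopping would average? That becomes a problem when unresolved protons broaden the lines, because a nitrogen-only model then holds fixed a contribution that should narrow. Such cases call for ENDOR, explicit proton exchange and a refitted residual width. These molecules contain no hydrogen, though, and all their nitrogen couplings are resolved. The usual treatment is therefore right. I will assign those couplings to each site, take the line width from the monomer at the same temperature, and vary only the hopping rate to match each dimer spectrum.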